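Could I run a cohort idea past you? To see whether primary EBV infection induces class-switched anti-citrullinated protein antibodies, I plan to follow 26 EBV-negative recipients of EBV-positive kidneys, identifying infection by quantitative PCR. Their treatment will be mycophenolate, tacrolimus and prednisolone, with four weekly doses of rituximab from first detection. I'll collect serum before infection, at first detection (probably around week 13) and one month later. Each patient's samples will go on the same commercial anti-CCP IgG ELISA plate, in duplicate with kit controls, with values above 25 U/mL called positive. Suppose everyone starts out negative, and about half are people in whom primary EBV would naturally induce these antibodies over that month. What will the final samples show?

The rituximab is what stops me, because it starts just when the response would need to develop. It clears circulating B cells within days and keeps them low for months, while new IgG takes roughly two weeks or more of B-cell activation and class switching. Established plasma cells survive, but these patients start out anti-CCP negative. Mycophenolate, tacrolimus and prednisolone further weaken the response, including any head start before detection.

So I'd expect all or nearly all final samples to stay below 25 U/mL, even in the roughly 13 people who would otherwise convert. That negative wouldn't exonerate EBV. I'd follow untreated people through primary infection instead, such as initially seronegative students.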